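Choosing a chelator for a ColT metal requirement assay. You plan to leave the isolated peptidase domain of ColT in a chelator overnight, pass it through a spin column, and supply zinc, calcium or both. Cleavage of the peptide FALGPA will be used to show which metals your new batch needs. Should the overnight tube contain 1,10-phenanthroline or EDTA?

The usual choice for a zinc enzyme is phenanthroline, but after a night in it this domain does not recover with zinc, calcium or both. You could end up dismissing metals it needs. Choose EDTA, after which zinc and calcium together raise activity by up to about fourfold. Either metal alone does little, and substantial activity survives both chelators.

Results differ between labs, so confirm the choice on a little of your batch. Hold three aliquots overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator, matching solvents. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. At 0.1 mg/ml protein, give portions no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Assay at 25 °C with those metal concentrations maintained, and scale the rates to unstripped enzyme given both metals.

If both stripped aliquots rise above their own no-metal baselines, either chelator will serve. If only one does, commit the batch to that chelator.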